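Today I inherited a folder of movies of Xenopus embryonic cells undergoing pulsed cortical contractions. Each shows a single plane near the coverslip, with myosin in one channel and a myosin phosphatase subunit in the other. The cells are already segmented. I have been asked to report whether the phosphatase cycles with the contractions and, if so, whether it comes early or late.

My first impulse is to average within the existing outlines, but what would that detect? It would show protein arriving in the plane and miss protein moving across it. In fly follicle cells, phosphatase collects at the myosin patch while the basal total hardly varies. If that happens here, a generous mask will add gains to losses and tell me nothing moved. I cannot assume frog cells behave that way, so I need both scales.

I will register each cell and use its time-averaged myosin to position a small square within the brightest medial patch. It stays fixed unless the pulses travel, in which case it must follow them. I will take both channels from the square and the full outline, correct bleaching, and normalize by the means.

If only the square oscillates, I will suspect redistribution and check that its surroundings dim as it brightens. If both oscillate, net recruitment is likelier. For timing, I will maximize corr[myosin(t), phosphatase(t + τ)], with positive τ meaning late. I should also request inert-fluorophore movies to check for motion artifacts.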